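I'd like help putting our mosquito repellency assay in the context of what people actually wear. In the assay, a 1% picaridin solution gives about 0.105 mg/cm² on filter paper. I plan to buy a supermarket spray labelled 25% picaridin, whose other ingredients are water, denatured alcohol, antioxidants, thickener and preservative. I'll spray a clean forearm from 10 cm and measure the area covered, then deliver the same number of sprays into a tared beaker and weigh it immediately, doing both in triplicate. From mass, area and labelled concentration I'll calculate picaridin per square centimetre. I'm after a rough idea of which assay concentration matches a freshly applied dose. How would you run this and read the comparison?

Run it as planned, and divide the skin dose in mg/cm² by 0.105 to get the equivalent assay concentration in percent. Expect a match well below 25%, probably at a few percent.

Prime the pump, apply a normal number of sprays, and outline and measure the wetted area. Spray the same number into the beaker and weigh promptly, before much alcohol evaporates. Multiply the mass in milligrams by 0.25 and divide by the area, reporting the mean and range of your triplicates.

For illustration, 300 mg over 150 cm² gives 0.5 mg/cm² of picaridin, matching an assay solution of about 5%. A rough range of 1 to 3 mg of product per square centimetre corresponds to about 2 to 7%. These percentages are lower than the label's because your paper receives roughly 10 µl of liquid per square centimetre, much more than skin normally does.

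The calculation does take the label on trust, but the content would have to be wrong by something approaching twofold to change a rough match. Repellents are regulated products made to much tighter tolerances. Even a 10% relative error would only move a 5% equivalent to 4.5 or 5.5%, less than the variation in how people spray, so the labelled value is good enough.

Report the nearest assay concentration as delivering approximately the same picaridin per unit area as a fresh application.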